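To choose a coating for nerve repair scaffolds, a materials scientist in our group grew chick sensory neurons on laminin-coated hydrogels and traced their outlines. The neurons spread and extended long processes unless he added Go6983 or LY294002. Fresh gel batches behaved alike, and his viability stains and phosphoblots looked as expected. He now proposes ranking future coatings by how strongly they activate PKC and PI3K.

That ranking could reward the wrong signals. Sensory neurons carry L-type calcium channels, a reported off-target of both drugs, and interference there could masquerade as two kinase requirements. New batches, stains and blots would never reveal the mistake. Before screening, he needs chemically distinct inhibitors of each kinase, with proof that they stay active. He should add activators such as PMA on uncoated gels to examine sufficiency, and test both nifedipine and diltiazem on coated gels. Any marker he adopts, whether kinase or channel, should rest on several independent interventions that agree.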